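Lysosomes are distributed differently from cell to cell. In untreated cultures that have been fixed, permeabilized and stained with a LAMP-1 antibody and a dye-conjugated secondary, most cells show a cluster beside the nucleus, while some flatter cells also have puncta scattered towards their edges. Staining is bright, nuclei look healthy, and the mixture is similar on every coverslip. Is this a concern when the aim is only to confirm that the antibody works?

No, this is what a working LAMP-1 antibody should show. Lysosomes and late endosomes gather around the microtubule organizing centre beside the nucleus, and some travel out towards the cell edge. Those peripheral ones are easier to see in flat cells, where they are spread out and lie in one focal plane. Bright staining, healthy nuclei and the same mixture on every coverslip all fit normal variation.

If you haven't already, image a secondary-only coverslip at the same settings to confirm that the signal depends on the primary. Provided that is dark, record the antibody lot, dilution and fixation conditions, save a reference image showing both patterns, and go ahead with your experiment.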